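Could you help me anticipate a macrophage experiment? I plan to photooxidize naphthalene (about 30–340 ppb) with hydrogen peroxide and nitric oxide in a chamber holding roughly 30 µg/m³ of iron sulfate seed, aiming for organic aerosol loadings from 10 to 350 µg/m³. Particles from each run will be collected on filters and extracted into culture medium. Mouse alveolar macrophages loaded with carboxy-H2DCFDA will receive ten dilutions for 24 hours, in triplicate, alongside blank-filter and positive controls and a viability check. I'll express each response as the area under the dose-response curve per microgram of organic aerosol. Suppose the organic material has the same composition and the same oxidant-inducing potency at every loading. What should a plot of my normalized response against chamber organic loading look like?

I start from the fact that identical organic material should give an identical response per microgram. What could disturb that is the fixed seed, since the seed-to-organic ratio falls from 3 to about 0.09 across the series. Any independent iron signal would add a term proportional to one over loading.

How potent would the seed need to be? To double the lowest point, it would need a third of the organics' activity per unit mass. Only about a fifth to a third of the salt is iron, and in neutral, phosphate-rich medium it largely oxidizes and precipitates, while any serum binds more. Naphthalene products, meanwhile, include potent redox-cycling quinones. I therefore expect iron to contribute little, which a seed-only filter would check.

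I also wonder about saturation, because the loadings span 35-fold. That would distort areas taken over different mass ranges, but ten dilutions should provide overlap, and the viability check will flag toxic doses. I would integrate over a shared, nontoxic range of organic mass per well.

On that basis, I expect an approximately horizontal line from 10 to 350 µg/m³, with more scatter at low loadings, where blank subtraction and mass errors matter most. Heavier loadings will give stronger undiluted extracts but about the same response per microgram.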